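Until enough time has passed, something slow and something broken give you the same reading. Consider blood-brain barrier models, which are sheets of cells grown on filters. Many made from human stem cells seal in two days. Those from mouse embryonic stem cells take about a week, and nobody knows why. Test them on the human timetable and you will throw out good cultures as leaky. The familiar case has set a deadline that the unfamiliar one cannot meet.

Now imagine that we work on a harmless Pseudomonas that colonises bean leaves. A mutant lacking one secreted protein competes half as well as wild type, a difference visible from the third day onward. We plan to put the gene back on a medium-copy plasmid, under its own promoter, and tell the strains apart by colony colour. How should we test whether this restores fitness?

Notice that the only time we have been given belongs to the defect. It is our human timetable, and the repaired strain may be our mouse culture. If we adopt day 3 and recovery is slower, we will wrongly decide that the missing gene wasn't responsible.

There is a closer reason for suspicion. With subtle effector mutants of Pseudomonas syringae in bean, plasmid rescue can be undetectable on day 4 and look complete by day 14. Our organism needs its own time course, and whereas you can measure one cell sheet repeatedly, grinding a leaf destroys it, so we must plant for every harvest in advance.

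Start with a wild-type growth curve. Choose harvests in rapid growth, early plateau and late plateau, and commit to the last as your primary endpoint. Compete mutant and complemented strain separately against wild type at 1:1, in triplicate, three times over. Then judge rescue at that late harvest, provided that the plain mutant is still losing.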